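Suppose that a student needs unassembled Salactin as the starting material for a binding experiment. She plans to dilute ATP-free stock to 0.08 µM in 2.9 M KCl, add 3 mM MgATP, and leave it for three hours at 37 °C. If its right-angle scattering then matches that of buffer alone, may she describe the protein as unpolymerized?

She may. An actin accumulates filaments only when its total concentration exceeds the critical concentration, and for Salactin with ATP in this salt, that threshold is roughly 1 µM.

There is a circumstance in which a baseline reading from this protein misleads. At concentrations high enough to pellet with ATP, Salactin can still give no right-angle signal in PEG-free buffer. A sample at several micromolar would therefore call for 17.6% PEG 8000 before any conclusion was drawn from its scattering.

The student's sample, however, contains 0.08 µM protein, less than a tenth of the threshold measured by pelleting. The apparent threshold from scattering in PEG is only about 0.1 µM lower, which leaves her roughly tenfold short by either measure. Whatever keeps more concentrated samples from scattering, no appreciable polymer is expected in this one, and adding PEG would not change the interpretation.

She should subtract the buffer blank in the ordinary way, record the sample as unpolymerized, and proceed to the binding experiment.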